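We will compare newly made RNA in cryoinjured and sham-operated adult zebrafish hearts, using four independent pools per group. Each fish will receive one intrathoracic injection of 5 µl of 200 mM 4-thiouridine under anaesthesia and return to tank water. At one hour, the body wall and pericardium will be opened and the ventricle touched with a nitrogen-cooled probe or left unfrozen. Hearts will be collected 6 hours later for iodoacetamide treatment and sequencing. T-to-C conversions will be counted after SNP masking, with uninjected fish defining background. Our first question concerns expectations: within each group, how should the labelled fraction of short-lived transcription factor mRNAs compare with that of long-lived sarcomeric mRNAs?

Surgery opens the cavity that received the 4-thiouridine, so any remaining solution could escape. However, a small nucleoside should be largely absorbed during the preceding hour, and nucleotide already trapped inside cells will not drain away. The dose is also generous, at 1 µmol, or roughly 2 mM if spread through a half-gram fish. Sham fish receive the same opening, and both transcript classes come from the same hearts, so leakage could lower overall labelling but would not reverse their order.

We therefore expect a clearly higher labelled fraction for short-lived transcription factor mRNAs than for sarcomeric mRNAs in both groups. As a rough guide, with steady expression and label available for all seven hours, a transcript with a two-hour half-life would be about 90% new, against about 20% for one with a 24-hour half-life. Raw conversion rates will be much lower because only a minority of uridines are substituted. We will estimate background-corrected new fractions in each pool and read higher values as faster turnover, with induction adding to them for injury-responsive genes.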